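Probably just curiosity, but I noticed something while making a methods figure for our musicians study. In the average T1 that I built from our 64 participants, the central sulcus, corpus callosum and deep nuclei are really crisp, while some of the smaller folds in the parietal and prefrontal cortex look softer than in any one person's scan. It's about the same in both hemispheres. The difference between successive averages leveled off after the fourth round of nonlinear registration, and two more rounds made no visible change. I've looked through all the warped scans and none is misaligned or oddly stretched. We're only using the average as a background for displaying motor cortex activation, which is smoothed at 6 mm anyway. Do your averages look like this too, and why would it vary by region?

Yes, that's how a good group average normally looks. Its sharpness reflects how consistent the anatomy is across people. The central sulcus, corpus callosum and deep nuclei develop early and have much the same shape and position in everyone, so registration lines up their edges closely.

The smaller parietal and prefrontal folds form later and vary much more. A sulcus can be continuous in one person, split in another and absent in a third. A smooth warp can't fully match those patterns, so some gray matter gets averaged with white matter and CSF, and the result looks softer than any single scan.

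Your average has converged and the individual registrations look good, so I'd use it as it is. It's crisp around the motor cortex, where you need it, and has plenty of detail for activation smoothed at 6 mm. In the caption, just describe it as the mean of the 64 participants' T1 images after iterative nonlinear registration.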